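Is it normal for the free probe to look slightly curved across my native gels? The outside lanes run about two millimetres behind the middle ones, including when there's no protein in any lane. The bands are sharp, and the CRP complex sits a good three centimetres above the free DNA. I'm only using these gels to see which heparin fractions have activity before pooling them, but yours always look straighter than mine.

Yes, that's normal. It's a slight smile, usually because the middle of the gel gets warmer than the edges and runs a little faster. Since it happens without protein, it has nothing to do with your fractions, and two millimetres can't confuse a sharp shift of three centimetres. Go ahead and choose your pool from these gels.

If you want a straighter one for a figure later, drop the voltage by about a quarter or run it with chilled buffer in the cold room. Leaving the outermost lanes for loading buffer alone helps too. I wouldn't repeat any of the screening gels for it.

When you pool, bear in mind that fractions which shift all the probe look equally good even when their CRP contents are very different. If several are saturated and you want just the peak, assay them at 1:10 and 1:100, which also reduces the salt carried over from the heparin column. A Coomassie gel of the same fractions will show whether the shoulders are clean enough to include.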